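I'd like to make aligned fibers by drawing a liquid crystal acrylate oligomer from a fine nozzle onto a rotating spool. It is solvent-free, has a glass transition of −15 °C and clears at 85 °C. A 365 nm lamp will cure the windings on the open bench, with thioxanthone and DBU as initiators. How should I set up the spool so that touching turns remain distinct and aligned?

Most people would first worry about residual solvent welding the turns together, but your formulation contains none. I would look instead at the interval between winding and gelation, when the filament is still a liquid. Any material that relies on a reaction to hold its form goes on slumping until that reaction catches up. Lowering the temperature slows the slumping but also lengthens the wait, so the total damage can go either way.

On your spool, turns will merge and mesogens will relax until the acrylates form a network, and air delays that network. A cool spool might therefore give you a fused, poorly ordered band, which you could easily blame on insufficient drawing.

When similar oligomers are electrospun and photocured in air, a collector near 50 °C can give better definition and alignment than an unheated one. The likely reasons are quicker propagation, more mobile reactive ends and less oxygen inhibition. Support for this is thin, and thicker filaments have less surface exposed to oxygen for their volume, so for your process it is only a suspicion.

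Test it by winding one batch with the spool surface near 50 °C, well below your clearing point, and another unheated, at the same light intensity and draw speed. Wash both in dichloromethane. Check shape by electron microscopy and alignment between crossed polarizers, and keep the warm spool if it does better.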